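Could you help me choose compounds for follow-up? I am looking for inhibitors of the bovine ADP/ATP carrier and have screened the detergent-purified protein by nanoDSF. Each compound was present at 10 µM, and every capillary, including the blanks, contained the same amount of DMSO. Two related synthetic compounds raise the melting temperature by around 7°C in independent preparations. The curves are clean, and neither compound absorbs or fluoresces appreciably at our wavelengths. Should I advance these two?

The usual approach is to rank reproducible shifts over the blank, and its weakness is that some solutes stabilize carriers regardless of what they transport. That matters in substrate screens run at millimolar concentrations. Glycine or alanine at 10 mM can contribute roughly 0.5–1°C, so such hits need checking on carriers with unrelated substrates.

Your compounds were at 10 µM, a thousand times lower. A general solute effect will not explain several degrees at that concentration. Read the shifts as evidence of binding and advance both, without first purifying a comparison panel.

1. Confirm each hit with fresh compound, calculating ΔTm as the treated Tm minus the DMSO-only Tm.
2. Titrate across the micromolar range, keeping solvent constant and staying within solubility.
3. Reconstitute the carrier into liposomes and measure initial ADP/ATP exchange rates at a series of compound concentrations.
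4. Rank the compounds by the concentration that halves the exchange rate.

Base the final choice on those transport measurements, since the size of a thermal shift does not directly give inhibitory potency.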